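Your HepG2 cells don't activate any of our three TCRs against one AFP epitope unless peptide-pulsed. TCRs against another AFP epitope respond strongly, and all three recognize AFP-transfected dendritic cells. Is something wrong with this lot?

The lot is very unlikely to be at fault. The strong response to the other epitope shows that the cells make and present AFP, and peptide rescue shows that the restricting HLA is there. A line can be a good target for one epitope and a poor one for another from the same protein, so keep all three TCRs for now. Your dendritic cells may differ from HepG2 in both processing and antigen level, so test the two explanations side by side:

1. This epitope may depend on the immunoproteasome, which dendritic cells express and resting HepG2 cells largely lack. Treat HepG2 with 100 to 500 U/ml IFN-γ for 48 to 72 hours, wash thoroughly and retest. Include untreated and pulsed cells, your working TCR, and treated targets alone to catch IFN-γ carryover.

2. The epitope may be presented too sparsely for these TCRs, with transfection pushing dendritic cells over the threshold. Put the same AFP construct into HepG2 and titrate peptide from 1 µM to 1 pM. Rescue by extra AFP suggests HepG2 can process the epitope but normally displays too little for these receptors. If the construct is a minigene or carries a targeting tag, also test native full-length AFP, since processing may differ.

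IFN-γ also raises HLA and TAP, so confirm any rescue by checking whether the immunoproteasome inhibitor ONX 0914, at around 100 to 200 nM, reduces it.

If neither treatment helps, compare the TCRs on transfected dendritic cells, and keep using HepG2 for the other epitope. Before developing them further, test another HLA-matched, AFP-positive tumor line, because liver tumors may also present this epitope poorly. If they respond only to overexpressed AFP, you may need more sensitive receptors.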